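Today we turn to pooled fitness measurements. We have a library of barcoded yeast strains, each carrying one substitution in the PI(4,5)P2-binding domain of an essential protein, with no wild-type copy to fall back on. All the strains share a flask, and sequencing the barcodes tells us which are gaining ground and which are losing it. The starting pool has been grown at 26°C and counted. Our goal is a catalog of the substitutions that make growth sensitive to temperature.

The customary design splits the pool between 26°C and 37°C, and its flaw is the assumption that the hottest flask is the hardest test. Heat changes the cell as well as the protein. In particular, PI(4,5)P2 rises, and the extra lipid may make up for weak binding. A variant can stall at 35°C and grow at 37°C. Its barcode would hold up in both your flasks, and deeper sequencing would never reveal the failure between them.

Here is how to build the experiment. First, and most importantly, split the entire starting pool into replicate flasks at 26, 35, and 37°C. Saving 35°C for validation is too late, because you only validate what you have already flagged. Measure the temperature in a dummy flask in each shaker.

Second, grow the pools for a similar number of generations and count the barcodes. For each variant, divide its reads by wild-type reads, divide that by the same ratio at the start, and take the base-two logarithm. Divide by the number of wild-type doublings to get a fitness score.

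Third, flag variants that score near zero at 26°C and clearly below zero in either warm condition. Do not average the warm scores or filter out a rebound as noise.

Fourth, test those variants individually against wild type at 26, 30, 35, and 37°C. Repeat reversals, publish every temperature, and call the worst one restrictive. Test again if you change constructs or copy number.

Finally, to explore a rebound, overexpress the lipid kinase Mss4 at the restrictive temperature beside an empty-vector control. Improved growth favors lipid compensation, though it does not establish it.

Only a handful of related alleles underlie this warning, and 35°C need not be special for your protein. Keeping both warm conditions lets your own library tell you.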